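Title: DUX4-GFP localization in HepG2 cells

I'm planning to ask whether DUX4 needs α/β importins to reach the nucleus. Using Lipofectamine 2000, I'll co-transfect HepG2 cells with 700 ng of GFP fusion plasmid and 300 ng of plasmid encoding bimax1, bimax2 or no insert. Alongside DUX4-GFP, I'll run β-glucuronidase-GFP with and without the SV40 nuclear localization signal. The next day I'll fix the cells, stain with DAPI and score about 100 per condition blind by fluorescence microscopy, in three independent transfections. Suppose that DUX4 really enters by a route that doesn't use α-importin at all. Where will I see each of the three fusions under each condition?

Your comparison plasmid has no insert, so it doesn't control for expressing an extra importin cargo. In principle, any abundant cargo might displace a reporter by competition, and that could be mistaken for a specific effect of bimax.

For this to change your answer, the competition would have to reach the route DUX4 uses. Bimax1 and bimax2 are themselves competitors: they occupy the signal-binding sites of α-importin so tightly that classical cargoes cannot load. Any displacement of the SV40 reporter by competition for those sites still reports dependence on α-importin, which is what you need from that control. A protein that never uses α-importin isn't competing for those sites, and overnight expression is unlikely to shut down nuclear transport generally. The empty vector is adequate for your question.

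You should see the following patterns.

DUX4-GFP will be nuclear, overlapping DAPI, with empty vector, bimax1 and bimax2 alike.

β-glucuronidase-GFP without a signal will be cytoplasmic in all three conditions. It is roughly 100 kDa per subunit and forms tetramers, so it is much too large to diffuse through the pores.

β-glucuronidase-GFP with the SV40 signal will be nuclear with empty vector and will shift largely to the cytoplasm with either bimax peptide. A minority of cells may retain nuclear signal because they express little inhibitor, but plasmids mixed in the same lipid complexes mostly enter the same cells, so the shift should be obvious among 100 cells per condition.

The contrast between the two nuclear fusions gives you the result. The displaced SV40 reporter shows that the peptides work at this plasmid ratio, and DUX4-GFP remaining nuclear under the same conditions supports entry independent of the classical α/β pathway. Direct binding to importin β or another receptor would be among the routes still open to it.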